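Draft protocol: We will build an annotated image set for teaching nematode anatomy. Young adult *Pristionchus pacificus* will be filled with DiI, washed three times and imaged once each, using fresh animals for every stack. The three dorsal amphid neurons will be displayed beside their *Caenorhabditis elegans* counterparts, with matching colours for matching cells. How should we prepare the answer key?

Comments: Cumulative bleaching needn't concern us, since each animal is imaged only once. The delicate step is pairing cells across species when all we have is a shared stain. What a label singles out in one setting may include strangers in another. A mouse vessel-lining label, for example, also marks placental trophoblast, probably through shared gene expression, making maternal blood spaces resemble fetal vessels. Here, colouring the two rows in order would teach three false homologies.

The *C. elegans* row is ASK, ADL, ASI, whereas ours is most likely ADF, ASK, ADL. Uptake seems to have changed without disturbing the overall picture, so build the key from other evidence.

1. Mark as ADL the cell whose axon bypasses the amphid commissure and enters the nerve ring laterally, branching up and down.
2. Confirm with DiO, which fills only ADL and the more ventral ASJ in this species.
3. Count forward to ASK and then ADF.
4. Show the anterior cell's two cilia and bulbous base, captioned "putative ADF".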